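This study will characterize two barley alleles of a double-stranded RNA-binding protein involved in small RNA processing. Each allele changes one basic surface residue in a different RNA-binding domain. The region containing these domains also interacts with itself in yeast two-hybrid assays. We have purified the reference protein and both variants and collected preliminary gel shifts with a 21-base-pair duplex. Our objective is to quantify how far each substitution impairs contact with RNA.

Complex composition will determine how affinities are reported. In the self-associating human protein TRBP, disabling one domain can yield weaker binding but larger complexes, so even a lone band may contain multimers. Related proteins do not all behave this way, and each barley variant will be tested separately.

Variants will be titrated together from 0.1 nM to 3 µM against trace probe, beside low and high reference lanes. Slower bands will be flagged, although charge or shape could explain them.

The primary criterion will be gel filtration at four protein concentrations bracketing each midpoint, with immunoblotting of fractions. Increasing apparent mass will be taken as evidence of multimerization. Controls will contain only RNA or only protein, and ambiguous stoichiometries will go to light scattering. Conversion to faster complexes by unlabeled competitor will support the presence of extra subunits, whereas direct probe release will be considered inconclusive.

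We will calculate ΔΔG = RT ln[Kd(variant)/Kd(reference)] only for equal stoichiometries. Other variants will be described by apparent Kd and size, then reassessed as isolated, verified monomeric domains.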